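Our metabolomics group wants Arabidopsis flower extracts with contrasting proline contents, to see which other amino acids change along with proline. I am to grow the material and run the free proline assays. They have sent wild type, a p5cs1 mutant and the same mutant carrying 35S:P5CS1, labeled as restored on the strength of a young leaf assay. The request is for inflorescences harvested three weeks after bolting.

High leaf proline in a young 35S:P5CS plant does not guarantee high proline in its flowers. Expression can collapse around flowering, so my supposedly restored material could match the mutant, and rejecting faded lines might leave nothing to harvest.

I will give half the plants of each genotype 100 mM NaCl (5.84 g per liter) twice weekly, from the beginning of flowering through harvest, because this can bring floral proline back. The rest will get plain water. I will collect flowers that developed during that period and ease the dose if wild-type pollen becomes abnormal.

Before sending extracts, I will assay a minimum of three inflorescence samples for each combination. The salted transgenic must clearly exceed the salted mutant and approach unsalted wild type. The evidence for this remedy is narrow and its mechanism unknown, so I cannot skip that check.

Salt changes other metabolites too, which means the group must compare genotypes within the same treatment. If unsalted transgenic flowers keep their expression and proline, I will simply send the unsalted set.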